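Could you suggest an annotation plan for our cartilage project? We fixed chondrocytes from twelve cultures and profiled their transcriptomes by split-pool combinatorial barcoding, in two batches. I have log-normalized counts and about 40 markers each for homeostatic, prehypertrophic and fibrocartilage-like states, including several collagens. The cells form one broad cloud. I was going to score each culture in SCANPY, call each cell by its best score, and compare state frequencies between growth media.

The most useful change is to score with Adjusted Neighborhood Scoring (ANS). Your collagens and other matrix genes probably fall in the highest of SCANPY's 25 expression bins. That bin covers such a large range that a marker may sit far above or below its controls in nearly every cell. These errors leave each list with a built-in advantage or handicap, so one state could claim most of your cloud even if the lists never overlap.

Start by merging the chondrocytes from all twelve cultures. Scoring them culture by culture would select different controls and exaggerate batch differences.

Next, calculate every gene's mean log-normalized expression and put the genes in that order. You will use 100 controls per marker, so remove markers that rank within the top 50, where no match is possible. You may lose some collagens. If a list becomes too short, add markers or use fewer controls, keeping the cutoff at half the control count.

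Then work through the lists one at a time. Delete that list's genes from the ordering and compute a rolling average of gene means, 100 genes wide. Pair each marker with the window whose average comes closest to the marker's mean. For every cell, subtract the mean expression of those controls from the marker's expression, and average over the list. Call the cell by the largest of its three scores.

To check the calls, verify that each score is centered near zero in the merged data. Plot them in any groups you can identify independently, since a universal winner suggests a remaining offset. If you obtain reference labels, fit a logistic regression to the scores with ten-fold cross-validation. If its balanced accuracy far exceeds that of your calls, the scales still differ. If both do poorly, improve the markers.

Finally, treat the frequencies as relative to this set of cultures, since a call cannot prove that a state exists. Show continuous scores too, as cells may be changing state.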